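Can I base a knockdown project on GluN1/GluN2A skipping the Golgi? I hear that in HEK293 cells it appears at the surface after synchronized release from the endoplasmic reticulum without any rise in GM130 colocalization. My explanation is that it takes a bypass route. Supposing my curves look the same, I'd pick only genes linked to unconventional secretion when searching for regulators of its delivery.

Bypass is possible, but going from "doesn't accumulate" to "never enters" is an assumption. Receptors might pass through too fast to be seen, or only a small fraction might be there. Each would give a flat curve, so your restricted list could omit the very genes you want.

What you can work from is the observation that these receptors reach the HEK293 surface in around an hour with no detectable Golgi accumulation, which makes colocalization miss their export. Even that differs between labs, so establish it locally. Track wild type at the Golgi and the surface at 0, 15, 30 and 60 minutes, with GluN1/GluN3A demonstrating that accumulation is detectable in your hands.

Happily, your readout needn't depend on the route. Label the extracellular tag on unpermeabilized cells one hour after release, subtract background, divide by total receptor fluorescence, and compare each knockdown with a nontargeting control. Keep conventional Golgi trafficking genes alongside your bypass candidates, and select regulators by their effect on surface delivery.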